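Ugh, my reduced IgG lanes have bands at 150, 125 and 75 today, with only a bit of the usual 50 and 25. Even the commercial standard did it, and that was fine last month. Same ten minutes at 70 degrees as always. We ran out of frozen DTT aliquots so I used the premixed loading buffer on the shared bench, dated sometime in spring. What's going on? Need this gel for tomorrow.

The reductant in that shared buffer has almost certainly gone off. Those bands are incompletely reduced IgG: 150 is intact, 125 has lost one light chain, and 75 is one heavy plus one light. The standard doing it too means your samples are probably fine.

1. Make fresh 1 M DTT by dissolving 154 mg in water to 1 mL.
2. Add it to 50 to 100 mM final in new samples. If material is short, spike the ones already in the old buffer.
3. Heat for your usual ten minutes at 70°C and load promptly.
4. Run the standard with and without fresh DTT, a couple of lanes apart, to confirm the cause on the same gel.

If there's no DTT powder, use 5% beta-mercaptoethanol or 25 to 50 mM neutralized TCEP. Should a little 75 persist, try five minutes at 95°C in Laemmli buffer, but stay at 70°C with LDS buffer. If nothing improves, borrow both another reductant stock and fresh sample buffer.

Freeze the leftover DTT in single-use aliquots at minus 20°C. One rerun should give you tomorrow's gel.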